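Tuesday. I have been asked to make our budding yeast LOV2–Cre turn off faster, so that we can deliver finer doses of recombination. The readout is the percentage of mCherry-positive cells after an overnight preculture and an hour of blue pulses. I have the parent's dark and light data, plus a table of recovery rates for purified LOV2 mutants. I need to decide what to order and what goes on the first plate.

I cannot just order the fastest mutant and borrow the parent's baseline. These substitutions often spoil the switch, so I should assume more dark excision, accumulating all night. I will order several, and plate each beside the parent, lit and unlit, with matched growth times. Anything leaky or unresponsive goes. For the rest, I will vary the dark gaps to measure shutoff, expecting possibly much less acceleration than my table promises. The evidence covers only one fusion and other groups' results differ, so my unlit wells must settle it.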